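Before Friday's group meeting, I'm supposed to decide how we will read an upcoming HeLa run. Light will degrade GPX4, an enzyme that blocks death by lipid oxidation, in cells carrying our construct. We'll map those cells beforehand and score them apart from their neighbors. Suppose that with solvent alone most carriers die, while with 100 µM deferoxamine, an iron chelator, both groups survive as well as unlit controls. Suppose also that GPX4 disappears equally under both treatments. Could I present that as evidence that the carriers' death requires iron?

The result that would make me hesitate is carriers dying despite deferoxamine. That does happen with light-driven GPX4 loss in HeLa cells, where 100 µM limits spread and leaves carriers unprotected, although the chelator 2,2′-bipyridyl at the same concentration protects both groups. The outcome isn't the same in every lab, which is why anyone facing a failed rescue should compare the two before dismissing iron.

In the case I'm considering, though, the carriers live. Whatever makes deferoxamine fall short elsewhere, it would plainly be doing enough in our cultures. Because the carriers will be identified in advance and counted by themselves, I couldn't be mistaking healthy neighbors for rescued carriers. And with GPX4 still disappearing, the drug wouldn't simply have switched off the trigger.

So the ordinary reading applies: binding iron prevents the death, which supports an iron requirement. There would be no failed rescue for a second chelator to explain. Given those results, I'll show the two sets of survival curves, describe the death as iron-dependent, and continue with deferoxamine.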